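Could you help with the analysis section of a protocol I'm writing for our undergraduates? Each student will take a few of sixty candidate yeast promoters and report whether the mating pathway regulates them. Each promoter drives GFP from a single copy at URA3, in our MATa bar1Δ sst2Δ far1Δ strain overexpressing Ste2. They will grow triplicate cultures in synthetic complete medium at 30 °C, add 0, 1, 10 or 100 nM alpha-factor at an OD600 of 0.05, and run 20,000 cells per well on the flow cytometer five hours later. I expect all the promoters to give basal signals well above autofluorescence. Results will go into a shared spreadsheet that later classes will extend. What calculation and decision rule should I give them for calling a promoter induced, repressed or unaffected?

The natural calculation is treated GFP divided by untreated GFP, so let me see what could make that misleading. Background should be minor given your expected signals. Pheromone depletion is unlikely with bar1Δ and a low starting density. Stable GFP slows the appearance of repression, but assuming doublings of about two hours, five hours allows a severalfold fall. Your strain is so sensitive that 1 nM may already saturate it, so I wouldn't require a graded dose response. Losing Sst2 can also raise basal signaling, which means the calls describe responses to added pheromone.

What I can't dismiss is a change in the cells themselves. Although far1Δ prevents the usual arrest, it leaves signaling intact, and five hours of strong stimulation can still alter size, shape and growth. Larger or more slowly dividing cells can hold more GFP without any specific promoter regulation. A raw ratio therefore risks calling many promoters induced, and triplicates would only reproduce that bias. Dividing by forward scatter would not reliably correct both shape and growth. I'd include a constitutive reference, such as ACT1 promoter GFP at URA3 in the same strain, at every dose in every run. That also helps later classes compare results.

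Have students take each well's median GFP, using a gate broad enough to retain shape-changed cells. For each replicate, they should divide treated by untreated, divide that by the reference's corresponding ratio, and take log2, entering the raw medians alongside the score. Call a promoter induced if the mean score is at least 1 at two or more doses, with all three replicates positive at those doses, and repressed for the mirror image. Call it unaffected if every dose mean lies between −0.5 and 0.5, and otherwise inconclusive. The cutoffs are practical conventions, but I'm confident the reference-corrected ratio is the safer calculation to teach.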